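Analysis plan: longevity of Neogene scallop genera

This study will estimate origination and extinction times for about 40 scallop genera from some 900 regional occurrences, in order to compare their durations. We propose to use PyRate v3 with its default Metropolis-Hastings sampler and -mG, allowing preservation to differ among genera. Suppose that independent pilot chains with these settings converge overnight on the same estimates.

We will retain -mG. The late posterior jumps associated with this option arise under Gibbs sampling, on some large genus-level bivalve and brachiopod datasets. Although scallops are bivalves, our dataset converges under Metropolis-Hastings, so the Gibbs sampler plays no part. Removing the option would sacrifice a useful description of uneven preservation for no benefit.

To represent dating uncertainty, we will create ten replicates with ages drawn at random from each occurrence's interval. We will choose the underlying preservation model with -PPmodeltest and apply -pP 1.5 0 if the time-variable Poisson model is preferred.

Each replicate will run for an initial 10 million iterations, of which 10% will be burn-in. Runs will be lengthened as needed to bring effective sample sizes over 200, and traces and replicate estimates will receive routine inspection.

We will then combine the replicates and calculate each genus's duration as origination age minus extinction age in every posterior sample. Means and 95% credible intervals will be reported from Metropolis-Hastings with -mG enabled.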